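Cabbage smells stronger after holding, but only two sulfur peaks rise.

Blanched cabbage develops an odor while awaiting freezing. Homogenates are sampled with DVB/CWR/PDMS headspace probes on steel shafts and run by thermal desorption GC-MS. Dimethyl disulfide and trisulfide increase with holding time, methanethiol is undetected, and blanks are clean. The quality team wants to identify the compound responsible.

Blaming the trisulfide now could mean overlooking methanethiol and reporting a partly artificial peak. Probes built on steel can miss this thiol even at hundreds of µg/kg, despite carbon in the coating. Oxidation to polysulfides on the metal is a plausible but unconfirmed cause.

1. Diagnose the problem locally, since findings differ among labs. Add only methanethiol, near 10 µg/kg, and compare with unspiked cabbage. A missing thiol peak indicates failed recovery, while extra polysulfides suggest conversion. Mixed standards would disguise that conversion.
2. Replace the sampler, which matters most. Condition a thin-film SPME device and one glass-jacketed PDMS stir bar under nitrogen for an hour at 230 °C.
3. Mount both above 3 g of homogenate plus internal standard in a closed 20 mL vial. Allow 150 minutes at 40 °C without stirring.
4. Desorb the pair together, splitless, finishing with five minutes at 240 °C.
5. Repeat the spike test and prepare standards in cabbage before assigning the odor. A small methanethiol peak may matter, because its response can be nearly a hundredfold weaker.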